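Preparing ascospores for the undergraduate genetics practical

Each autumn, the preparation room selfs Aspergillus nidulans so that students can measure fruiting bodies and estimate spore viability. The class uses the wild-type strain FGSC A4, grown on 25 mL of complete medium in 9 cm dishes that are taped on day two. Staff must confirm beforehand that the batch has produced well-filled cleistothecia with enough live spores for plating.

Deep, unsealed plates and prolonged incubation are needed for hmbB deletions, and are worth testing on uncharacterized mutants. The class strain is wild type and fruits well under tape, so the standard procedure applies.

1. Inoculate the usual dishes and keep them at 37 °C without light, because darkness favours sexual development.
2. Apply tape on day two, which encourages fruiting and slows water loss.
3. Select ten or more dark, mature cleistothecia after about a fortnight. Sampling several keeps one unusual body from deciding the outcome.
4. Clean them by rolling on agar, since adhering conidia would also produce colonies.
5. Measure them, burst each in a known volume and count the spores. Diameters of roughly 0.2–0.3 mm and yields of at least a hundred thousand indicate normal development.
6. Plate a few hundred spores so that colonies remain countable. Divide colonies by spores plated and multiply by 100, expecting around 30%.
7. Release the batch if it meets these expectations. Log its age, fill volume, closure and picking position so that next year's staff can reproduce it.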